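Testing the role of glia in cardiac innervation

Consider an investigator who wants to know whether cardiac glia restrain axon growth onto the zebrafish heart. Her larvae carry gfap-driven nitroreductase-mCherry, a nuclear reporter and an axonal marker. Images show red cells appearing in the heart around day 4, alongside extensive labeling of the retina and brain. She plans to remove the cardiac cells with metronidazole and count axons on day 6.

The drug should be injected into the caudal vein, which drains to the heart. Immersion exposes central glia as well, making any change in innervation ambiguous. Injection can deplete the cardiac population without detectable retinal loss.

Two objections are misleading. Averaging the dose over the body suggests roughly hundredfold dilution, but the heart meets the bolus before it spreads. This first-pass explanation is plausible, though unmeasured. Likewise, the ability to enter nervous tissue does not mean that a lethal amount arrives there.

Inject drug or matched vehicle during days 3 to 5, piloting single and daily doses to find the lowest effective exposure. On day 6, count cells and measure background-subtracted mCherry in heart and retina. For each organ, loss is 1 − treated mean / vehicle mean. Lower the dose if both signals decline.

Begin with about eight larvae per group. Sparing has limited support and takes more animals to demonstrate, approximately 16 × (standard deviation / smallest important difference)² per group. Check that the retinal confidence interval excludes unacceptable loss, examine the brain directly, and confirm the axon phenotype by separately controlled laser ablation.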